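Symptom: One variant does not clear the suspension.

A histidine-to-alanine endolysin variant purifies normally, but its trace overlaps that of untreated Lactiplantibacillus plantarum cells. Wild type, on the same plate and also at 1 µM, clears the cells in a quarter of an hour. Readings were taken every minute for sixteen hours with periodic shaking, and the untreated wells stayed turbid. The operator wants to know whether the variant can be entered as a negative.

The usual response is to score a trace that matches untreated cells as negative. Its weakness appears when the recording ends soon after wild type finishes, because an impaired endolysin can sit for more than an hour and then lyse rapidly. Such runs need extending to at least three hours. This plate was read for sixteen, so a delay of that kind had ample time to show itself, and the usual reading stands.

Overlay the raw variant and untreated replicates for the record, and include wild type to show that the cells were susceptible. Enter the result as "no lysis detected at 1 µM within sixteen hours," adding the buffer and temperature. Leave lag and maximal rate blank, since there is no decline to fit and any fitted values would be meaningless.

There is no need for a longer run. Keep the conclusion tied to the conditions tested, because the trace does not reveal why the substitution prevents lysis or what a much higher dose would do.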